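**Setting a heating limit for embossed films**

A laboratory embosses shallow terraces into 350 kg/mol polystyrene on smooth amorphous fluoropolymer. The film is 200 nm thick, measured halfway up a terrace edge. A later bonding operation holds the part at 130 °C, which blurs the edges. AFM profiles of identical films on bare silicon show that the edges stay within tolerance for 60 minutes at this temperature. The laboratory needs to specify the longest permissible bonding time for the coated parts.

Edge profiles broaden because surface tension drives flow, both by shear within the film and by sliding along the substrate. Silicon permits essentially only shear. On fluoropolymer, polystyrene above roughly 100 kg/mol has a slip length b near 300–350 nm even in slow flow. This scale reflects monomer size times monomers between entanglements; only short chains give tens of nanometres.

Divide the silicon time by F ≈ 1 + 3b/h₀, where h₀ is the mid-step thickness. Here F is about six, so the limit is roughly ten minutes. Confirm it on a coated part before fixing the specification.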